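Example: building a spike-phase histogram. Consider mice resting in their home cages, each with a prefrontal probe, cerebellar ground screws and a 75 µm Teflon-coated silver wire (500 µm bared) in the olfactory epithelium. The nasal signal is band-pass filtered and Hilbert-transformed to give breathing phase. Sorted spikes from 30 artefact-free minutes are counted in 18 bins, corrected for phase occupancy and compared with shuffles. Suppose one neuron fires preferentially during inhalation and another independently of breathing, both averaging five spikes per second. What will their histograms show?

Your histogram combines two signals, so I would trace each to the final count. Airflow drives a slow potential in the olfactory epithelium, which the bared wire picks up. Some bulbar or reference activity may join it, but the local respiratory signal should dominate in a resting mouse. Transduction introduces a delay, and polarity determines which Hilbert angle corresponds to inhalation. Those affect where a peak is plotted without erasing it, so use zero-phase filtering and establish which deflection marks inhalation.

Filtering and transformation then turn the voltage into phase. Breaths are asymmetric and include pauses, so some bins last longer than others and collect more spikes from any neuron. This could give an independent cell a convincing false peak, but your occupancy correction divides out exactly that effect. Brief sniffing bouts outside the passband may receive the wrong phase, though they would have to fill much of this resting recording to hide real locking.

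The spikes take a separate route. Slow respiratory fields reaching the probe are removed by high-pass filtering before sorting. Some spikes are missed or misassigned, but that creates a rhythm only if the errors depend on breathing phase, for example through tissue movement. For well-isolated units in artefact-free data, this should be small. Each neuron thus contributes about 9,000 spikes, averaging 500 per 20-degree bin. Counting noise is roughly 22 spikes per bin, or 4 to 5%, and somewhat more for a bursty cell.

You should see a broad peak at inhalation phases for the first neuron, rising above five spikes per second and falling below that elsewhere. Even a modulation of roughly 20% should clearly exceed the shuffles. The independent neuron should give an approximately flat histogram at five spikes per second, with scatter of roughly 0.2 to 0.3 spikes per second and overall modulation consistent with its shuffles.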